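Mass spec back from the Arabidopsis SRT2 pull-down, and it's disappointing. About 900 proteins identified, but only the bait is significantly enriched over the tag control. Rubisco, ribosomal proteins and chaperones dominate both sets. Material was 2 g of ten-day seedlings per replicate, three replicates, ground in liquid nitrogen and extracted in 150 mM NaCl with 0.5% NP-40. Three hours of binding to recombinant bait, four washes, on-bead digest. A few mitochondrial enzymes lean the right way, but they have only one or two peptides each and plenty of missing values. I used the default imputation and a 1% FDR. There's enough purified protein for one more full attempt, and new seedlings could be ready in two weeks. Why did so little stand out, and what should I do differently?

Most likely, SRT2's partners were too dilute in whole-seedling extract to rise above background. SRT2 is mainly mitochondrial, so those weak mitochondrial hits are plausible. Transient binding probably cost you more during washing, and imputing sparse data with three replicates can erase real differences. Substrates may also bind poorly if the seedlings' own SRT2 has already deacylated them.

Reanalyse while the seedlings grow. Keep proteins measured in at least two bait replicates, use a moderated test such as limma at 5% FDR for enrichment, and leave identification FDR at 1%. Separately list proteins seen consistently with bait but never in controls. If mitochondrial candidates emerge, analysis was part of the problem.

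For the remaining attempt, I would do the following:

1. Enrich mitochondria, which is the change that matters most. Start with 20 g or more of fresh seedlings per replicate and homogenize in cold buffer containing 0.3 M sucrose, since freezing ruptures organelles. Clear at about 2,500 g and pellet at 17,000 g. Add a Percoll gradient if yield allows, as crude pellets carry many thylakoids.
2. Try building up acyl marks before harvest, since inhibitor added at extraction cannot restore them. Use srt2 seedlings if you have them, or start with 10 mM nicotinamide for 24 hours. The dose and benefit are uncertain in plants, so compare acylation, seedling health and capture relative to input against untreated wild type in the pilot below.
3. Solubilize the mitochondria in a small volume with about 1% digitonin and 100 mM NaCl to preserve membrane complexes, then preclear on control beads.
4. Bind for one hour at 4 °C without added NAD+, which would allow substrate turnover, and give three quick washes.
5. Run four replicates, using less bait in each if necessary, and split each extract between bait and control.
6. Ask for data-independent acquisition to reduce missing values.

Before committing the protein, rehearse the mitochondrial prep and check enrichment with a marker such as VDAC. Also check that the bait is soluble and lacks its targeting presequence, since aggregated bait attracts chaperones. Spend about a tenth on a pilot, following your current candidates by targeted mass spectrometry.

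If the pilot shows no enrichment, save the rest for validation. Crosslinked immunoprecipitation of tagged SRT2 from plants is then the better route to partners, while comparing srt2 and wild-type acetylomes is better for substrates.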